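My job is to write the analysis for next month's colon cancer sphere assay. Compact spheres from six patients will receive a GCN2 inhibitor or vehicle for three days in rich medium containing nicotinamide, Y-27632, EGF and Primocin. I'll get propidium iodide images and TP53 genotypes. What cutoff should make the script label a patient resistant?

Any cutoff assumes that the cells were free to die, yet this medium includes a death suppressant. When a signal is prevented at its source, no calculation recovers it. Y-27632 can abolish the core killing that GCN2 inhibition produces even without added starvation, so my script could mislabel responders. Labs' findings differ, which means we must check ours.

I'll request drug and vehicle wells both with Y-27632 and after washout, with confirmation that withdrawal is tolerated. For core and rim, I'll calculate integrated density − (object area × mean background), comparing each drug arm with its own vehicle. Until then, negatives get "sensitivity undetermined".

Those that persist after washout will be flagged for TP53 review, since killing apparently needs it functional, and for a test that the drug blocks starvation-induced ATF4. Any glutamine-restriction data stay outside the classifier, as that response can go either way.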